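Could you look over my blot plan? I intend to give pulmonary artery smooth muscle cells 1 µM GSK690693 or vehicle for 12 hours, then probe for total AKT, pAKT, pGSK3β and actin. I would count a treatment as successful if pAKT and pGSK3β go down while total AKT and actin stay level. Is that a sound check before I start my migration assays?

Yes, it is. Demanding level total AKT causes trouble where prolonged ATP-competitive inhibition weakens that band, as a day of high-dose capivasertib does in gallbladder cancer cells. Drugs of this class also usually raise pAKT. However, you are giving pulmonary artery smooth muscle cells 1 µM GSK690693 for 12 hours, which leaves total AKT steady and lowers pAKT. Your expectations fit your system.

Run each treated lysate beside its vehicle and confirm even actin. Accept those with stable total AKT and reduced pAKT and pGSK3β, just as you planned.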